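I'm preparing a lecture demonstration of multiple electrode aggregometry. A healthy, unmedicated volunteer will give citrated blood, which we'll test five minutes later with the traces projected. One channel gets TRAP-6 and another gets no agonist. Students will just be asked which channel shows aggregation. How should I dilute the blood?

Best answer: You'd be borrowing a routine method at an unusual time point, and that can reorder options whose performance peaks at different times. It happens here: calcium-containing saline helps rested citrated blood, but at five minutes its TRAP response is roughly 30% depressed, and plain saline, already fully effective, appears to beat it.

To mislead anyone, though, that shortfall must be able to change the answer. Your students are only distinguishing a stimulated sample from a blank, and 70% of a healthy TRAP response is still unmistakable.

Use the routine diluent for citrate, 154 mM NaCl with 3 mM CaCl₂. Mix 300 µL with 300 µL of blood, warm for three minutes at 37 °C, and add 20 µL of 1 mM TRAP-6 to the stimulated channel.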